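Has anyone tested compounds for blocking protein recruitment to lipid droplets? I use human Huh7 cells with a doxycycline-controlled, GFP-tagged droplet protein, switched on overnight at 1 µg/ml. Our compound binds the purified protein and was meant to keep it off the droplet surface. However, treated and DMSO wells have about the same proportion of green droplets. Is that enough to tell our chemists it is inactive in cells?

Not yet. That doxycycline dose usually drives near-maximal expression, which could leave plenty of unblocked protein, and a much dimmer droplet is still green. Dilute doxycycline in threefold steps until control droplets are only just reliably measurable. Compare compound with DMSO there, at an intermediate dose and at 1 µg/ml, confirming similar total expression. Locate droplets with a spectrally separate lipid dye and measure GFP per droplet, subtracting background and keeping one unsaturated exposure. Masking is untested in your system, but dimming confined to weak induction would point to it.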